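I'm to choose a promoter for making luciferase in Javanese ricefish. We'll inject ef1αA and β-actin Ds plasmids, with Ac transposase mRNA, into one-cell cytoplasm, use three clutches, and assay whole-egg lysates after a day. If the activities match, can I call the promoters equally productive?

Both candidates get one inherited setting. That can flatter whichever is already near its best and hide another's potential. In enzymatic tagging of accessible DNA, the temperature that suits fresh nuclei sacrifices promoter signal in fixed ones, which do better hotter.

My inherited setting is the injection site. It delivers DNA to the embryo, but my lysate includes the yolk. A tie would hold only for cytoplasm, and I might discard the better producer.

In Japanese medaka these promoters do tie there, yet yolk injection raises ef1αA activity about 3.5-fold, at a modest survival cost, without helping β-actin. For my species that's only a suspicion. I'll try both plasmids at both sites, injecting 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac mRNA, and rank all four combinations by lysate activity, allowing for survival.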